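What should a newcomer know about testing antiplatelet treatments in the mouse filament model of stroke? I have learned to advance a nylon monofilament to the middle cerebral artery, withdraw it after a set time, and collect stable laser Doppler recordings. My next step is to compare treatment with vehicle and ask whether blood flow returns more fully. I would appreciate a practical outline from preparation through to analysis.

The most consequential choice is the filament's surface. Ordinary nylon works mainly like a stopper, so pulling it out can bring back 80% or more of the original flow without any treatment. An effective drug can easily appear inactive. Collagen binds and activates platelets, and putting it on the filament is intended to leave thrombosis behind. Expect something like a third of baseline flow with it, although that is only an early estimate. The thrombi have not been directly demonstrated, and standard antiplatelet drugs remain unvalidated in this version.

For mice weighing 20–25 g, proceed as follows.

1. Cut about 20 mm of 6-0 nylon and blunt the tip with heat. Mark and disinfect it now, since solvents or heat could spoil the coating later.
2. Dip the working end repeatedly into a 1 mg/ml suspension of the fibrillar collagen used for platelet aggregometry, then dry it in air. Do not assume gelatin or soluble culture collagen will substitute.
3. Aim for about 5 µg on each filament. There is no established number of dips or coated length, so adjust until twenty dry filaments gain about 100 µg on a microbalance, and stick to that routine.
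4. Measure the tips again, keep them dry until use, and avoid heparin.
5. Pilot coated and bare filaments of the same diameter in vehicle-treated animals. Calculate flow as 100 × signal / preocclusion baseline. Require a reading below 20%, occlude for 60 minutes, and record for 60 more.
6. Confirm that coating keeps flow depressed. If it nearly normalizes, check the collagen's activity and amount. If deaths are excessive, use less.
7. Size the treatment study from the pilot's variance. Discard failed occlusions and perforations, but never discard an animal solely for poor reflow, since that is what you are measuring.
8. At 48 hours, check whether better flow comes with smaller swelling-corrected infarcts and better neurological scores.

Skip the coating if your controls already have a reproducible thrombotic deficit, or if your question requires prompt, complete reperfusion.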